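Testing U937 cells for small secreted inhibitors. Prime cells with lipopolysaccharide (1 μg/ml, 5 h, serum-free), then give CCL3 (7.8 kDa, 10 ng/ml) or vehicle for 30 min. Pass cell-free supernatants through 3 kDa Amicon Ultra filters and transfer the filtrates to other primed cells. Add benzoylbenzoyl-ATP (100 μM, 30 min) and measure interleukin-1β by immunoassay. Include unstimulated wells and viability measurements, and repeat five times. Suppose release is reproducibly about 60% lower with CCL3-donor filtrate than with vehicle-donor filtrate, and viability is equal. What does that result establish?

The interpretation depends on what differs between the two filtrates. The most obvious alternative to a secreted inhibitor is CCL3 itself, since a nominal cutoff is not an absolute barrier. At 7.8 kDa, however, this folded protein is about 2.6 times the rating and should be largely retained. The starting concentration is only about 1.3 nM, so passage of roughly a few percent would leave tens of picomolar, with adsorption lowering that further. Such a trace would have to produce 60% inhibition by itself. This would require either exceptional potency or substantial leakage across five experiments, making carryover the less likely explanation.

The filters can also shed glycerol, and the conditioned medium contains metabolites and has lost some nutrients. Both arms share the same membranes and five hours of priming, so these background effects should cancel. An extra 30 minutes with CCL3 is unlikely to change bulk nutrients or pH enough to matter. Equal viability also argues against differences in cell death, while donor interleukin-1β, at 17 kDa or more, should stay behind the membrane.

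The result therefore supports the conclusion that CCL3 causes primed U937 cells to release a transferable activity that passes a 3 kDa filter and lowers agonist-induced interleukin-1β release by about 60%. The likeliest reading is one or more small secreted mediators. It does not establish their identity, exact size or target, or show that they account for all of the direct effect of CCL3. A useful confirmation is to add CCL3 to cell-free vehicle-donor supernatant just before filtration. That filtrate should be inactive, which would formally exclude carryover before work begins on identifying the mediator.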